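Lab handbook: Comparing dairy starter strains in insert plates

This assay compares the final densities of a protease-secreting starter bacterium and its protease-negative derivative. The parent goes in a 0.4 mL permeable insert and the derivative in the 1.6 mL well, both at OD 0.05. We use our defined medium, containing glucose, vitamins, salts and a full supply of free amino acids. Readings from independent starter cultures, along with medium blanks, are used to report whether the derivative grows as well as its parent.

The usual approach is to compare each strain's blank-corrected growth directly. Its flaw appears when an essential nutrient is available only through a shared digestive enzyme, because non-producers can then drain that nutrient across the membrane. At equal densities, these volumes give 1.6 / (1.6 + 0.4), or 80% non-producers, enough to stall both partners in Bacillus fed on protein. Reversing the compartments can restore growth. Experience with other organisms varies, and some mixtures do as well as pure producers or better, so a protein-fed assay needs its own check of ratios and substrate concentrations, each followed to a plateau.

Our medium supplies free amino acids and glucose. Neither strain relies on protease for food, so the ordinary comparison applies.

1. Resuspend each compartment before sampling. Settled cells would otherwise make the culture appear thinner than it is.

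2. Read both strains in the same type of cuvette, diluting dense samples into the instrument's linear range. This keeps path length constant and avoids underestimating high densities.

3. Subtract the medium blank and multiply by any dilution factor. The medium contributes some absorbance of its own.

4. Take the final value once successive readings are steady. An earlier value would mix growth speed with final density.

5. Divide the derivative's final density by the parent's for each pairing. Use densities because the larger compartment will hold more cells even when growth is identical.

6. Average technical repeats within each independent starter culture. Wells seeded from one culture do not count as separate biological replicates.

7. Report the average ratio with its confidence interval, and state the medium and layout so that others can repeat the assay. A ratio near one with a narrow interval supports similar growth under these conditions. No adjustment for the proportion of non-producers is needed.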